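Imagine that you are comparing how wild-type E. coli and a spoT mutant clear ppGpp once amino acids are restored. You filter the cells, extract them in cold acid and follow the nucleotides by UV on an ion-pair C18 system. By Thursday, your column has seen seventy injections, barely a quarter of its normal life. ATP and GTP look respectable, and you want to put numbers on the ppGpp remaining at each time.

Before you integrate anything, inject pure ppGpp and compare it with Monday's trace. You may find a narrow peak overlapping a low, broad one. Both are ppGpp, so counting only the narrow part makes your cells seem to have cleared more than they did. This can begin after thirty to fifty injections, while ATP still looks acceptable.

Why? We suspect that divalent metals collect on the column and grab phosphates. That is an inference from the fact that a chelator repairs the peak.

So make chelation a habit. Provided your packing tolerates pH 8, pump through 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA at pH 8.0. Follow straight away with 30 mL of 5% acetonitrile, so that EDTA cannot precipitate during your organic wash. Restore the ion-pair reagent and rerun the doubtful samples. Try repeating this every twenty to twenty-five injections, checking the standard every ten.

Finally, spike an extract at the level you expect late in recovery. Can you quantify it? If you cannot, give ppGpp and pppGpp their own strong anion-exchange run, and leave ATP and GTP on C18.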